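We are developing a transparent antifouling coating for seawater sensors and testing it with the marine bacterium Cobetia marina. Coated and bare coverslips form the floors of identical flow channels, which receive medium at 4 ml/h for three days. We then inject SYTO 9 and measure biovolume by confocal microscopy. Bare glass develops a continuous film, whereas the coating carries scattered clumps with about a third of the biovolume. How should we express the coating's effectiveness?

Find out whether the clumps are stuck to the coating before quoting a percentage. Cells can settle on a surface they cannot grip, and a gentle feed may never carry them off. Counting them would make a very good coating seem mediocre.

Grow spare bare-glass channels and increase their flow in stages. Select a rate and time that eliminate drifting cells and leave a stable biovolume without ripping the film. No universal setting is known. Flush coated and bare channels exactly alike with complete medium at growth temperature, recording ml/h and duration. Inspect the same spots by transmitted light on either side of the flush.

Then drop back to 4 ml/h and add both SYTO 9 and propidium iodide, since SYTO 9 alone also labels dead cells. Confirm that the control film is intact. Report the reduction as 100 × (1 − retained biovolume on coating / retained biovolume on glass), alongside the membrane-damaged fraction.

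A flush can also dislodge true but weakly bound biofilm. If your sensors will sit in still water, present the pre-flush observations as well.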